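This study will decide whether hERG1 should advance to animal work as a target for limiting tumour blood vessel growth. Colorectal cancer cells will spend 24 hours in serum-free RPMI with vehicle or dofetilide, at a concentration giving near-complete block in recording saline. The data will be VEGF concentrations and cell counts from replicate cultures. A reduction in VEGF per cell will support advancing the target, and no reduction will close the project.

**Rationale.** Closing the project requires evidence that the channel was blocked during the assay, and saline potency cannot supply it. The saline dose of another blocker, WAY 123,398, loses much of its action on hERG1 in HEK cells after 15 minutes in warm, serum-free Opti-MEM. Such a loss is not established for dofetilide in RPMI, so we will measure block before fixing doses.

**Verification of block.** The planned concentration and a higher one will each be prepared freshly in saline, incubated in RPMI for 15 minutes at 37°C, and incubated in RPMI with cells for 24 hours. Each preparation will be applied to voltage-clamped hERG1-expressing cells. Tail current will be recorded at −120 mV following 10 seconds at 0 mV. Block will be expressed as the percentage reduction from the equivalent drug-free solution, which separates drug action from any effect of RPMI on the current.

**Dose selection.** The planned concentration will stand if its block persists. Otherwise, secretion will be measured over a series extending to a concentration that blocks strongly after incubation. The recordings will set that concentration, and no multiplier will be borrowed from another drug.

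**Main analysis.** VEGF per cell, relative to vehicle, will be compared with measured block at each dose to assess whether secretion follows inhibition of the current.

**Specificity.** Because hERG blockers inhibit EAG channels at high concentrations, a line expressing those relatives without hERG1 will receive every dose, including the highest. A second blocker will test whether the effect is reproducible with another compound. Cell counts and another secreted product will be used to detect general suppression.

**Decision.** The target will advance if VEGF falls with block and the controls support specificity. The project will close if VEGF is unchanged despite verified strong block. Unchanged VEGF without that verification will be reported as inconclusive and will not justify closure.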